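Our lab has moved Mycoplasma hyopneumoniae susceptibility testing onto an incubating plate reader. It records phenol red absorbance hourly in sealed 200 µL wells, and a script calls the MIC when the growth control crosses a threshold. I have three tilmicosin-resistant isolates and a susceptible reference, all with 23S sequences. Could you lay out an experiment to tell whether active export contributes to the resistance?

Run tilmicosin with and without reserpine, starting at 5 µg/mL, about 8 µM. Avoid the customary 20 µg/mL, which is used in other mycoplasmas but inhibits this one. Your reader measures acid production just as your eye does. A culture slowed by reserpine crosses the threshold late, and the script may report a lower MIC even if no pump is involved.

1. Prepare 1, 2 and 4 mg/mL reserpine stocks in DMSO. Dilute each, and plain DMSO, 1:100 in medium, checking for precipitate. Using 100 µL per well gives 5, 10, 20 and 0 µg/mL, all in 0.5% DMSO.
2. Inoculate to about 10⁶ CFU/mL without antibiotic. Record until the solvent control turns, usually around 48 hours.
3. Select the highest concentration whose trace crosses with the control's. A late trace fails even if it reaches the same plateau. Do not presume that 10 passes, and test below 5 if necessary.
4. For the reference and representative resistant isolates, count colonies on drug-free agar every 24 hours for 96 hours. Curves with and without the selected dose should overlap.
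5. Set up paired twofold tilmicosin series with reserpine or matched solvent. Include reserpine-only and solvent-only wells for each isolate, and have the script flag any lag between them. If reader time is scarce, run these at 5 µg/mL during validation.
6. Calculate MIC without reserpine divided by MIC with reserpine, and repeat independently. A consistent value of at least four suggests efflux.
7. Compare with domain V. Isolates lacking a mutation can fall several hundredfold at this low dose. Those mutated at position 2058, in E. coli numbering, may move only two- to fourfold and stay highly resistant.

Support for 5 µg/mL is limited to one laboratory lineage, which is why your own growth checks matter. Pump inhibition may also be incomplete, so an unshifted MIC leaves efflux possible.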